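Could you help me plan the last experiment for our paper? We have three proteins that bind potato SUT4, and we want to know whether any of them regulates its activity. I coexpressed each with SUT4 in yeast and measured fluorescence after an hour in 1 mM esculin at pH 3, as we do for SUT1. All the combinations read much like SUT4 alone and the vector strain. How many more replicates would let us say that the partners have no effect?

Hold off on replicates, because you have no measurable SUT4 activity for a partner to reduce. This transporter has low affinity, and 1 mM esculin can leave it at vector level even when it works. A complete inhibitor would be invisible on your plate.

1. Establish a baseline with SUT4 alone at 8 mM esculin. This is the essential change. Also switch to 25 mM citrate at pH 5, which suits SUT4 better than pH 3, and avoid high calcium.
2. Shake for an hour at 30 °C, wash twice, and compare fluorescence per OD600 with identically treated vector cells.
3. Check that the gap holds in your hands, including 1, 2 and 4 mM for both strains. The evidence for 8 mM is slim, and not every group gets the same outcome.
4. Add 20 mM sucrose, glucose or sorbitol to separate uptake reactions. Expect sucrose to remove approaching half the uptake and the others only around a tenth.
5. When those checks pass, retest the three partners under the same conditions, each with a partner-only control. Use the variation in those readings to plan your replicates.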